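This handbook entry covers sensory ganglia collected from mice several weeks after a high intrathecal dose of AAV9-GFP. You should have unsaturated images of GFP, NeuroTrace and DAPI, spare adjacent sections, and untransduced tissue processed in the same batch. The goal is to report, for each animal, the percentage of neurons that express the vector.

1. Outline nucleated neurons on NeuroTrace (N), hiding GFP to prevent favoritism.
2. Reveal GFP and count additional positive, nucleated neurons (A), because intensely expressing cells can lack NeuroTrace, making the first pass understate transduction.
3. Count positives among the original outlines (P), using one control-derived threshold throughout for consistency.
4. Report 100 × (P + A)/(N + A) beside 100 × P/N, since the correction is unvalidated.
5. Score adjacent hematoxylin and eosin sections blind, because satellite cell nodules can replace neurons. Where lesions occur, write "percentage of surviving neurons."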